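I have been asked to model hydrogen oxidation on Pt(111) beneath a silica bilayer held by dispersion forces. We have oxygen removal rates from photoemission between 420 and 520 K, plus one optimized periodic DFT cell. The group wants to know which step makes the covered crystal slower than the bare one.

I don't know where this sheet sits during reaction, and its lateral position could shift a barrier by roughly 0.7 eV. Freezing it would hide that assumption and stop it lifting over adsorbates. I'll compute the pathway twice, once with the film fully relaxed and once with every film atom's x and y fixed at their starting values and z free. Each series gets its own kinetic model, including hydrogen entry through the film, which could control the rate. I'll trust conclusions they share and report the rest as ranges.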